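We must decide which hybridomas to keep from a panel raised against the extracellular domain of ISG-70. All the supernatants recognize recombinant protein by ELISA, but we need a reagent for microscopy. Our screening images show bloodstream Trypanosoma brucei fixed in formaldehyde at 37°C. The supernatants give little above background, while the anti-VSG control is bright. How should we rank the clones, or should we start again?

A ranking depends on what produces the brightness. Roughly,

signal above background ∝ antigen amount × accessible fraction × antibody binding.

Brightness reports binding only if the accessible fraction is well above zero. ISG-70 lies within the VSG coat, which warm formaldehyde apparently cross-links over it. Good and poor antibodies then look equally blank. Triton cannot dissolve that protein barrier, and anti-VSG stays bright because it binds the barrier itself.

It follows that you should keep every clone and rescreen on cells chilled before fixation:

1. Dilute the culture with five volumes of ice-cold PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose.
2. Spin at 4°C, wash cold and resuspend in ice-cold buffer.
3. Add an equal volume of ice-cold 6% paraformaldehyde for 10 minutes at 0°C.
4. Wash twice, attach to poly-lysine, block for an hour in 5% BSA with 0.1 M methylamine, and stain.

Rank those images at matched antibody concentrations and exposures. The temperature effect has only qualitative support, so include warm-fixed cells to check it for your clones.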